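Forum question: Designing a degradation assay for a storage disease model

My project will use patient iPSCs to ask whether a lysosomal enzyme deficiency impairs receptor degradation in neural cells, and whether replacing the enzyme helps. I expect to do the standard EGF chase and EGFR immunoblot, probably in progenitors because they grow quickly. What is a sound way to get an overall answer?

Best answer: You are resting an overall verdict on one receptor at one cell stage, and either choice can conceal a defect.

In 2D iPSC-derived MPS VII neurons homozygous for L176F, stimulated EGFR declines normally with or without treatment. The coxsackievirus and adenovirus receptor (CAR), however, stays level after stimulation, whereas healthy neurons lose more than half. Recombinant β-glucuronidase brings that loss back to roughly normal. Progenitors from the same patient handle both receptors normally. The pattern need not extend to other patients or diseases, but your design would miss it, so check as follows.

1. Differentiate neurons, even if your progenitors look fine. Prepare healthy, untreated patient and enzyme-treated patient cultures.

2. Assay both receptors in every group, with and without ligand. This is the essential change. Use EGF for EGFR and canine adenovirus type 2 fiber knob for CAR. Keep that pairing before trying substitutes, because the assays differ in receptor, ligand and entry route all at once.

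3. Begin with settings that work in progenitors. Apply 200 ng/mL ligand for 15 minutes at 4°C, then replace it with fresh medium at 37°C.

4. Collect EGFR lysates at 0, 0.5, 4 and 24 hours, and CAR lysates at 0, 0.5 and 2 hours. Immunoblot, correct for loading, and express each band relative to time zero.

5. Inspect the healthy neurons first. If ligand does not produce obvious loss, alter the timing before interpreting patient lanes.

6. If CAR alone remains in patient cells, call it a selective failure of ligand-induced receptor loss. Add surface labeling and a lysosomal inhibitor control to tell failed entry from failed breakdown.

When both receptors fall normally in untreated patient neurons, clear those two and no others. When one persists, use its response to enzyme as your measure of rescue.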